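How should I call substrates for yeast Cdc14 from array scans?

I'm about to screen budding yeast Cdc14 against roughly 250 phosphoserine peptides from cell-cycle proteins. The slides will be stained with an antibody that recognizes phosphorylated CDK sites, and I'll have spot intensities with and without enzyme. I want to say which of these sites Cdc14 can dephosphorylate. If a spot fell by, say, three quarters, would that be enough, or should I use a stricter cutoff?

No cutoff will make that claim for you. A fall in intensity is a fall in antibody binding, and to call something a substrate you have to measure product in solution. There is limited evidence from a tyrosine phosphatase, XopH, that even a catalytically inactive mutant may produce array hits. Your enzyme and antibody are different, but the readout is just as indirect, so I would include that control for Cdc14.

1. Set up buffer, active Cdc14 and a catalytic mutant on two slides each. Keep the proteins at equal concentration, such as 10 µg/mL, for 2 hours. Replicates printed on a single slide won't reveal variation from one slide to the next.

2. Work out 1 − (treated signal / buffer signal) for every peptide. A 70% cutoff is fine, provided that you use it for all comparisons, including buffer versus buffer.

3. Look at the buffer comparison and the duplicates first. If the former has hits or the latter disagree, your next job is staining and normalization.

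4. Look at the mutant. If it is clean and the active enzyme gives hits, skip ahead to step 5. If its hits recur, one thing to try is stripping the slides before the antibody goes on, with 6 M urea followed by 3 M urea for 20 minutes each. Do the same to the buffer slides. Rescued signal indicates that bound protein was hiding the epitope. Signal that stays down means you should test whether your mutant preparation generates product in solution.

5. Do the experiment that answers your question. Get the hits as free peptides, plus a known Cdc14 substrate and a randomly chosen non-hit. Incubate 0.5–50 µM peptide with enzyme, and stop portions at several times across 1–120 minutes by adding trifluoroacetic acid to a final 1%. Separate and quantify the phosphorylated and dephosphorylated species by HPLC.

So put a spot that falls by three quarters on your candidate list, and promote it to substrate when you see its dephosphorylated form accumulate.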